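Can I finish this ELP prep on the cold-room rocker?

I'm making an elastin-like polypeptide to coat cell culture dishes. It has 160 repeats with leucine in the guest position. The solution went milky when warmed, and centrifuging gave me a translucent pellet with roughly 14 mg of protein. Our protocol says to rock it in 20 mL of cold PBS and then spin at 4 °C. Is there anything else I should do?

Best answer: Your protocol suits this protein. Add the chilled PBS, loosen the pellet gently, and rock it in the cold until no pieces remain. Then centrifuge in a precooled rotor and collect the supernatant.

Extra handling becomes worthwhile when an ELP is both short and hydrophobic. Leucine versions with only about 20 repeats can remain clumped long after you cool them below their assembly temperature, especially once they exceed about 0.4 mg/mL. The spin then removes the very material you wanted. With those, you limit time in the warm and use an iced sonication bath before centrifuging. Even 40-repeat leucine chains can leave some particles behind.

Yours has 160 repeats, though. Leucine ELPs in the 80 to 160 range normally go back into solution with cooling alone, including at your 0.7 mg/mL, so rocking should be enough.

Reports from different groups aren't entirely consistent. On your first prep, load equivalent portions of the final supernatant and pellet on a gel and make sure the product is mainly in the supernatant.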